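A system can seem incapable of something simply because our test never calls for it. On ordinary plates, the mould Aspergillus niger forms essentially no sclerotia, its compact resting bodies. Spread it sparsely on malt extract agar with the detergent Triton X-100, and they appear in abundance. Nobody knows the mechanism, but the ordinary plate clearly understates the organism.

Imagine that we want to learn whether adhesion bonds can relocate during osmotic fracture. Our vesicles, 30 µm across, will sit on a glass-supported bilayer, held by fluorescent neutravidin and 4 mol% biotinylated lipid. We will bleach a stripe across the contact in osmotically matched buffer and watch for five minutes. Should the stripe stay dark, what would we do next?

Once again, we would have a negative obtained without a challenge. Matched buffer stands in for the plain plate, relocation for the sclerotia, and a blister for the detergent. Stopping here, we would wrongly decide that fracture must break bonds where they stand.

In this case we do know the cause. Stretching by a blister creates a much steeper chemical potential gradient than bleaching probes, and bonds move away unbroken. So shock fresh vesicles by 100–150 mM, filming lipid and linker separately from the outset. Search the periphery, where crowding confines blisters to small, linker-free holes. Confirm a dome over each, and check that the contact's summed linker signal, less background, stays level.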